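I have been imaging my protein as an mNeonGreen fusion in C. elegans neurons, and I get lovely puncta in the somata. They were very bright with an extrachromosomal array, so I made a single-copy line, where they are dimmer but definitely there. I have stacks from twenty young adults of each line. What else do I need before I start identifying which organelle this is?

Make a tag-only control and an mEYFP (A206K) version of your fusion first. Free mNeonGreen can form largely immobile foci in these somata, bright from arrays and dim from one copy, so your single-copy result cannot settle the matter. Free mEYFP stays diffuse. Match promoter, expression, neurons and age, then compare punctum size and frequency in unsaturated images. Pursue organelle markers if the puncta survive the swap at near-native levels and the matching tag alone gives none. Evidence on this behaviour is sparse, so test your own lines before accepting or dismissing the puncta.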